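How can a tube be full of something that a trusted method barely finds? Proteins carrying a histidine tag normally cling to nickel resin, but some with positively charged peptides attached wash straight past. The tag may be concealed, although clumping or sticking to other proteins could also explain it.

Amyloid-beta offers a second example. Mixed with an amphipol polymer, it can form abundant fibrils while the indicator dye thioflavin T stays dim, possibly because the fibrils are coated. Both methods depend on contact with a particular patch, and failed contact looks like missing material.

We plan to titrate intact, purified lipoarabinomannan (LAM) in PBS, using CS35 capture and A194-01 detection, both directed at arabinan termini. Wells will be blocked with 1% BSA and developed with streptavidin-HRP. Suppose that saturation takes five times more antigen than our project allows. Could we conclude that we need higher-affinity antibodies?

The cases line up as follows:

- The probes are nickel, dye and the two antibodies.
- The contact points are the tag, the fibril grooves and the arabinan termini.
- The suspected covers are surrounding protein, polymer and LAM's own esters, notably succinate.

If many termini are covered, even excellent antibodies will need extra antigen. We could end up replacing a pair that is good enough, so the conclusion would be premature. Because esters are covalently attached, uncovering these sites takes hydrolysis.

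Mild alkaline deacylation brings saturation in this assay down about 8- to 10-fold, enough to close the supposed gap. Unmasking is the probable reason, though dispersal of aggregates may contribute. Incubate one portion in 0.25 N NaOH at 37 °C, taking two hours as a first trial, and give a control premixed acid and base. Neutralise the treated portion, desalt both and equalise recovered carbohydrate. Compare full curves in the sandwich itself, where losing the lipid anchor has no net cost, because direct coating onto plastic would make the treatment look harmful.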